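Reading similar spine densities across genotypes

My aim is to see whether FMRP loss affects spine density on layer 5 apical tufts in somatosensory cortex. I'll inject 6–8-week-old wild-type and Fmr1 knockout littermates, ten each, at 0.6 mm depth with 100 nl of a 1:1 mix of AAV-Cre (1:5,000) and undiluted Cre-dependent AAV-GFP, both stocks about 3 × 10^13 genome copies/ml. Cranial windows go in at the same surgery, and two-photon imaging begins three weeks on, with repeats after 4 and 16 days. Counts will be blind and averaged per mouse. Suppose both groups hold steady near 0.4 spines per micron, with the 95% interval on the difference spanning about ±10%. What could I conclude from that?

Your count responds to protrusions holding enough GFP to stand out from the shaft, so very thin spines and those pointing along the optical axis get missed. That could hide an excess in knockouts, but a true 20% increase would mean roughly 0.08 extra spines per micron, with most escaping detection. This is unlikely on bright, sparsely labelled tufts, although it limits your claim to resolvable spines.

The virus and window could also alter spines. However, both groups get the same treatment, the diluted Cre keeps labelling sparse, and you allow three weeks for recovery. To erase a real difference, the procedure would have to affect the genotypes unequally by about the right amount and hold that offset for 16 days. Steady, ordinary densities give little reason to suspect this.

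If FMRP loss had no effect on density, you would see just this result. You can conclude that, in young adult mice, it causes no change larger than about 10% in resolvable spine density on these layer 5 tufts, assuming your interval is centred near zero. That is an informative negative. It leaves open differences in spine shape, earlier development and turnover, since matched gains and losses keep density constant. Your repeat images can test turnover directly.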